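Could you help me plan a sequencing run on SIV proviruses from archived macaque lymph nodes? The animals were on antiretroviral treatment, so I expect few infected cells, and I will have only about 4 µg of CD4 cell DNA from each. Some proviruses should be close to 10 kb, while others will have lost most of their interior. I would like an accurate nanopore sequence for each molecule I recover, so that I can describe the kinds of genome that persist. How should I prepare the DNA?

Most people would first separate the DNA by size or dilute it to one provirus per well, expecting short products to swamp long ones. That costs scarce material or many wells, and it may be unnecessary. With tagged HIV-1 proviruses, four ten-cycle PCR rounds with cleanups give enough DNA for nanopore sequencing and retain bands from 700 bp to 10 kb. SIV is a different target, so choose your schedule with a pilot.

1. Prepare practice DNA containing known long and short SIV templates. Pre-amplify 500 ng for six cycles with LongAmp Taq and outer primers, then clean up.
2. Tag both ends in two cycles, using nested primers with unique molecular identifiers (UMIs) and universal tails. You can clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Divide the tagged product. Amplify half with universal primers in one 40-cycle run and half in four ten-cycle rounds. Use ten-minute extensions at 65°C for both. Between rounds, clean with 1.0× beads and transfer 10 µl of the 30 µl eluate into fresh mix.
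4. Compare DNA yields and gel bands.

Plan the analysis now as well. Group reads by UMI pair, discard chimeric pairings, and require at least 15 reads per consensus. Pre-amplification gives one provirus several UMIs, so merge similarly sized sequences above 99.5% identity, accepting that very close relatives may merge too. Six independent reactions per animal would fit your supply. Only recurrence across reactions indicates several original copies, and read counts do not measure abundance. Sequence recovery below 1.5 kb is not established.

If the single run gives enough DNA with long products, use it because it is simpler. If only the four rounds do, use them on your unfractionated samples. If neither does, try limiting dilution first.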